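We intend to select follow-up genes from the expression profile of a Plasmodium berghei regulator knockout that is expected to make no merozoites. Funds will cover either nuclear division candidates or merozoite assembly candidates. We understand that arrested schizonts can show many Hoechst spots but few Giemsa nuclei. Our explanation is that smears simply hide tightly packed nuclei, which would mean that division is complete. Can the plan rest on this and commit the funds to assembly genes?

The selection cannot rest on that explanation. Giemsa undercounting is possible, and differences in preparation and imaging could contribute. However, Plasmodium segregates chromosomes without opening its nuclear envelope, so the likelier explanation is that several sets remain in nuclei that missed their last division. Assuming otherwise could exclude the very genes we need.

Because the discrepancy is known in the pbsip2 conditional knockout, we will first establish whether our line shares it. Late mutant and control cultures will be scored blind with both stains and common bins. Giemsa nuclei and Hoechst foci will be tabulated as distinct outcomes, each against its own control. Scoring will be corrected if the stains disagree in segmented controls. Hoechst flow cytometry will test for a large replication defect, though it cannot exclude a modest one.

A gap confined to unsegmented schizonts will be examined with an envelope marker or electron microscopy. Individually enclosed foci would support our explanation and favor assembly genes, whereas shared envelopes would favor division genes. Both candidate groups will stay on the shortlist until those images have been scored.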